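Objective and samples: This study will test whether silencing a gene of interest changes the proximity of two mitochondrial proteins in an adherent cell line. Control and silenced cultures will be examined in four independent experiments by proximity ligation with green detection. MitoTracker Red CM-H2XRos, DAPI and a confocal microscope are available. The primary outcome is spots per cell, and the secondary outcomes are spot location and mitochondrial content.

Counts taken from MitoTracker-loaded cells could be too low, and could attribute a difference in dye uptake to a difference in protein proximity. The primary outcome will therefore be total spots divided by nuclei on coverslips never exposed to the dye. Parallel stained coverslips will supply only location and mitochondrial content, with immunofluorescence replacing the dye for content if membrane potential differs. Because evidence for spot loss is limited, no correction will be applied. Any check of the loss will compare identically imaged stained and unstained coverslips within each condition.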